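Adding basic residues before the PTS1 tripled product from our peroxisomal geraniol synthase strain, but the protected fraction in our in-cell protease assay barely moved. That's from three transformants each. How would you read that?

My best guess is that import improved and the assay missed it. Basic residues generally strengthen a PTS1, and protease can probably ride into yeast peroxisomes on its substrate and cut there, hiding the difference.

1. Image RFP-(protease site)-YFP-synthase with each tag, at a shared protease level where cytosolic and punctate RFP are both measurable. Cleavage before import strands RFP in the cytosol, so a higher peroxisomal share means faster import.
2. Changing the C terminus can alter stability. Compare total and protected band intensities against a loading control. If both rose, abundance likely contributes. Check copy number if the transformants disagree.
3. Already high protection or slow cleavage can also hide faster import. A version lacking the PTS1 should be cut completely, and if it isn't, raise the protease level.
4. If amounts and imaging match, the extension may improve activity. Compare both enzymes in detergent lysates with GPP.

A tripling across all three transformants is believable, provided it holds per unit biomass, but image before crediting it to better import.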